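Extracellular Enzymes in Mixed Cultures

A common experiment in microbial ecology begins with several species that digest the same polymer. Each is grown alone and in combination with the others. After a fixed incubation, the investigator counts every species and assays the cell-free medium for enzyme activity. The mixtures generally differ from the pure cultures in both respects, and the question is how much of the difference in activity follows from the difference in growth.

The answer depends on how each species' activity varies with its density. Accumulated enzyme can reach a plateau, possibly because breakdown products repress its synthesis. Multiplying monoculture activity per cell by abundance in the mixture then overestimates species that increase and underestimates those that decline. Both errors resemble interactions. Integrating counts over time is no remedy, because it still assumes constant secretion.

Begin by expressing activity as a rate, since fractions of substrate consumed are not additive. Verify that rates add in blended monoculture supernatants, correcting for dilution. Enzymes that act synergistically or destroy one another fall outside this analysis.

The central step is calibration. Grow every species alone, strong growers included, to final densities covering its pure and mixed counts. Hold harvest time and initial substrate constant. A dependent species can be raised with graded doses of partners' spent medium, beginning around 1:40 to 1:10. Remove the donor's enzyme by ultrafiltration (30 kDa for amylases above 50 kDa) and confirm that the filtrate is inactive. Unless different donors yield a common curve, density alone does not explain output.

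For each species, fit

V(n) = un/(K + n),

where n is final density, u the plateau and K the half-saturation density. Compare a proportional fit, because saturation is documented in few systems. Per-cell scaling holds well below K, while abundance hardly matters well above it.

Now calculate P = ΣVᵢ(nᵢ,mix) and S = ΣVᵢ(nᵢ,alone), checking S against the summed monoculture measurements. Retain that plain sum as a benchmark. It suffices when all species remain on their plateaus, and the curves need not predict better. Their purpose is to separate causes.

Given observed activity O, the effect of population change is P − S and the apparent change in secretion is O − P. Report both with propagated fitting and counting errors, as their signs may be opposite. Attributing the second to regulation remains an inference, because calibration error appears there too.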